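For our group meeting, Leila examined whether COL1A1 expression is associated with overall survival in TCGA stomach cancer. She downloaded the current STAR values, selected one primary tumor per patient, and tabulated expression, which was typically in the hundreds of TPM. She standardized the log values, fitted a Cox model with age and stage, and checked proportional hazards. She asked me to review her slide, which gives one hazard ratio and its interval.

Reporting one hazard ratio from one release is the usual approach, and its weakness is that it can hide dependence on processing. That matters for genes near or below 1 TPM, where reassigning a few reads can reshuffle patients and calls for matching models on two quantifications. Leila's gene runs to hundreds of TPM, so scarce reads are not an issue. Her analysis is appropriate as it stands. She should name the pipeline and release, label the estimate as per standard deviation, and present the slide.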